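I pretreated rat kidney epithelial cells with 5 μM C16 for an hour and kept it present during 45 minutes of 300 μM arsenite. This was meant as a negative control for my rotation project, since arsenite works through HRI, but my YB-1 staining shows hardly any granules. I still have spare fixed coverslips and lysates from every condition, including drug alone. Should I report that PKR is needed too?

Hold that claim. This C16 regimen can suppress granules with eIF2α phosphorylation undiminished, so kinase specificity cannot predict the outcome. Like actinomycin D, it shifts HuR and TIA-1 into the cytoplasm, where they may keep released mRNA soluble.

Stain your spare coverslips for HuR and divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. Values below matched vehicle controls indicate relocation. Then blot for phospho-eIF2α. If it persists, the block lies downstream or in parallel. Relocation is only a correlate, so test PKR's role separately by genetic depletion.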